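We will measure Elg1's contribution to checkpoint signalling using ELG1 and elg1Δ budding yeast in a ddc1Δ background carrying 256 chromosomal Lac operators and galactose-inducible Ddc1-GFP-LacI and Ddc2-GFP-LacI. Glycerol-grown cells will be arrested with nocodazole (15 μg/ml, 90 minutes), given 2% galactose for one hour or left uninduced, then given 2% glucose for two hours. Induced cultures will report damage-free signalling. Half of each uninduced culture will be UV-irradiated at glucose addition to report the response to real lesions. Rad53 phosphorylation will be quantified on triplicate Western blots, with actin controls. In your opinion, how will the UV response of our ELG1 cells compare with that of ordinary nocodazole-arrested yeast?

The UV response depends on which checkpoint proteins are present at irradiation. In nocodazole-arrested cells, excision repair generates single-stranded gaps that recruit Mec1-Ddc2 and the 9-1-1 clamp. The clamp subunit Ddc1 stimulates Mec1 and recruits Dpb11, supporting Rad9-dependent Rad53 phosphorylation.

One concern is that tagged Ddc1 might substitute imperfectly for the native protein, creating an artificial need for Elg1. However, tag function hardly matters in the UV arm, because the fusion is never induced. These ddc1Δ cells grow in glycerol, receive no galactose and are then repressed with glucose, leaving essentially no functional clamp. Promoter leak is unlikely to restore normal levels. Native Ddc2 remains, but the clamp-independent routes that support Mec1 signalling in S phase contribute little during this arrest.

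The ELG1 cells should therefore show much weaker UV-induced Rad53 phosphorylation than ordinary arrested yeast, probably little or none. They will behave as ddc1Δ mutants, so a similarly weak elg1Δ signal would not show that Elg1 is dispensable. The UV comparison should use ELG1 and elg1Δ strains carrying native DDC1, with ddc1Δ as a negative control. Inducing the fusions before irradiation would mix lesion signalling with damage-free signalling from the array.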